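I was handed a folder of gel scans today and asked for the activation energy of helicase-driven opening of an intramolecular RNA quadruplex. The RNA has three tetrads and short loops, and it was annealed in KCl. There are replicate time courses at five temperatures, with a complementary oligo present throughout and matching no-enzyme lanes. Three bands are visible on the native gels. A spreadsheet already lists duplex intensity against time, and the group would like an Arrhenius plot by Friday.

These duplex bands arise whenever the oligo catches an opened RNA, whatever structure that RNA came from. Potassium supports both intramolecular and intermolecular quadruplexes, and a fold this compact might survive while the intermolecular form provides all the product. An Arrhenius plot from the spreadsheet could then describe the wrong reaction, even after control subtraction.

So I need to return to the scans. I'll confirm band identities against folded RNA, a duplex marker and a lithium anneal, which should deplete the slow intermolecular band. Then I'll express every species as a share of its entire lane and plot those shares over time.

Calling the intramolecular share m, I want 1 − m(t)/m(0). Wherever its loss reproducibly exceeds the no-enzyme loss, I'll fit m(t) = c + A·exp(−kt). Only those rates belong on my plot of ln k against reciprocal absolute temperature, whose slope gives an apparent −Ea/R.

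Evidence for such selectivity is narrow, so I'll let our own bands decide. If m never drops, I'll report no detectable intramolecular unfolding and give no activation energy.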